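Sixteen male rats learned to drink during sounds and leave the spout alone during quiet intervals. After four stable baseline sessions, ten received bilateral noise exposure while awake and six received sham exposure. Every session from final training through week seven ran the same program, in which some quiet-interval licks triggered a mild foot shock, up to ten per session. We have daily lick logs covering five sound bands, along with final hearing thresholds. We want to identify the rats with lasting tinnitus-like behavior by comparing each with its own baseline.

These counts arise from two competing pressures. Water encourages a rat to lick when it hears sound, and occasional shock discourages licking when it hears nothing. Silent licking can therefore rise because the rat hears something or because its learned restraint has faded.

Fading becomes a problem when shock is withdrawn after exposure, which sends even shams past their baseline. Here, the same mild, capped schedule ran throughout. That cause is absent, so the ordinary baseline comparison is right, and its steps follow from what the counts mean.

1. An inactive rat looks perfectly suppressed, so remove lick-free runs that begin with a sound trial.
2. A phantom sound may resemble only one band, so keep the bands apart. For each rat, session and preceding band, calculate R = silent licks / retained silent trials.
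3. Baseline describes normal variation under these same consequences, so set the cutoff C at the upper limit of the four stable sessions. Expect about one lick per trial.
4. Nearly all exposed rats are positive early, and some remit and relapse. Call the behavior lasting only when R consistently exceeds C in at least one band through weeks five to seven.
5. Time and handling affect both groups, so confirm that shams remain within C.
6. Thirst and hearing also influence licking, so confirm that sound-trial licking is unchanged and that positive and negative rats have similar thresholds.
7. A negative result is informative only if the rat can still respond. Test negative rats three hours after salicylate, 350 mg/kg intraperitoneally, with a saline control. Silent licking should rise and recover within five days.

Report the qualifying rats as showing lasting tinnitus-like behavior. The task does not independently verify tinnitus, and some apparent recovery could reflect relearning.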